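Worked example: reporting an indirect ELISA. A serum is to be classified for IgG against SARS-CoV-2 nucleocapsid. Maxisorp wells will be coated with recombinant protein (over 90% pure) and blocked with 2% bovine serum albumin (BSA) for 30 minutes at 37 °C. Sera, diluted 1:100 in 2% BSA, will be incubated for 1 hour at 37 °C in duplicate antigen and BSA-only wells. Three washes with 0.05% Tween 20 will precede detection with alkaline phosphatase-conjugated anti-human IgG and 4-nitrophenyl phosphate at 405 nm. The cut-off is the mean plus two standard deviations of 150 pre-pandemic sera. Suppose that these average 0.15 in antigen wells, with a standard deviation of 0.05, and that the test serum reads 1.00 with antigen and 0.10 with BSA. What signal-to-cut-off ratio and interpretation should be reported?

First calculate the cut-off from the pre-pandemic sera:

Cut-off = 0.15 + (2 × 0.05) = 0.25.

This threshold was derived from uncorrected antigen-well readings, so the test serum must be compared on the same basis, without subtracting its BSA reading:

Signal-to-cut-off ratio = 1.00 ÷ 0.25 = 4.0.

Before interpreting the ratio, consider whether this serum's IgG could simply be sticking to the plastic or the blocker. If that explained the signal, the BSA-only wells, which received the same serum, washes and conjugate, would also read high. They read 0.10, a tenth of the antigen signal, leaving 0.90 absorbance units that depend on the antigen coating. Ordinary background binding to the coated wells is already represented by the 150 pre-pandemic sera, and the test serum lies 17 standard deviations above their mean. Non-specific sticking is therefore far too small to account for the result.

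A ratio above 1 is positive, and this one is well clear of the borderline region, where small differences between duplicates might affect the classification.

Report the serum as positive for IgG against SARS-CoV-2 nucleocapsid, with a signal-to-cut-off ratio of 4.0, consistent with previous infection.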